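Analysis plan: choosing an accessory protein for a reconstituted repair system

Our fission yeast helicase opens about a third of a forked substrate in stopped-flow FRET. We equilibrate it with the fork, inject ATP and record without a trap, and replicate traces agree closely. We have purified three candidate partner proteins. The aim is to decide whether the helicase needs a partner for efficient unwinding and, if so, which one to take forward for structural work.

Every stimulation factor will be divided by the helicase-only yield, so we will establish that baseline first. Starting preformed enzyme–DNA mixtures with ATP can understate it about twofold, even with excellent replicates. A partner might then appear necessary when a different start would do as well.

1. We will compare the present order with one in which helicase waits with ATP and magnesium and is then mixed with DNA. Both get five minutes at 37 °C, if the protein tolerates it, and final concentrations of 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. No partner will be ranked until this is done.

2. We will vary the waiting time and ATP level, since extra ATP can inhibit. Prior consumption will be estimated as basal kcat × enzyme concentration in the syringe × time.

3. Traces will be fitted to F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], using one term if it suffices. We will compare rates and A1 + A2.

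4. Size-exclusion fractions will be assayed separately. A gain in purified monomer would argue against oligomer breakup as the whole explanation.

5. We will vary the 3′ and 5′ tails, as either can limit yield.

6. Separate reactions will deliver ATP with excess single-stranded DNA to preloaded complexes, showing how much unwinding needs rebinding. An ATPase-dead mutant must show no gain from the reversed order.

The order effect is known from one enzyme and its cause is unsettled. If our two orders agree, we will examine reannealing, inactivation and ATP depletion.

Each partner will then be tested in both orders against its matching baseline, with order, substrate and turnover regime reported. We will favor a candidate that improves on the helicase's best unaided performance.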